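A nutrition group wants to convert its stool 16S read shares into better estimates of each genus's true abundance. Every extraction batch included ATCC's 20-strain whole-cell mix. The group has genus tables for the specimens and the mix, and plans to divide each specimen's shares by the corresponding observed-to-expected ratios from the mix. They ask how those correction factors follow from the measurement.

Check the ratios against another supplier's whole-cell mock, using several kits, before correcting anything. Reads are proportional to cells × 16S copies × method efficiency × a preparation-specific effect. Dividing by cells × copies leaves the last two terms entangled, yet only method efficiency carries over to stool. ATCC's mix can inflate Bacillus about fivefold, so your correction could wrongly slash it in specimens. Changing supplier changes the preparation term. If every kit severely skews one mock alike but recovers the other, derive neither corrections nor rankings from it. Evidence is limited, so check another lot.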